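A yeast geneticist would naturally assume that a continuously produced protease works best in thriving cells. But when bacterial Lon protease is sent into the mitochondria of adenine-requiring yeast, its tagged targets disappear only as adenine is exhausted and growth slows. Nobody knows why, and an early harvest suggests that the tool has failed.

A fish physiologist might likewise expect fatty liver to be clearest just after feeding. In cholesterol-fed zebrafish larvae, however, the telltale darkening becomes consistent only after a two-day fast, perhaps as fat arrives from other tissues. No common mechanism is known, but in both cases the most comfortable condition understates the effect.

**Worked case**

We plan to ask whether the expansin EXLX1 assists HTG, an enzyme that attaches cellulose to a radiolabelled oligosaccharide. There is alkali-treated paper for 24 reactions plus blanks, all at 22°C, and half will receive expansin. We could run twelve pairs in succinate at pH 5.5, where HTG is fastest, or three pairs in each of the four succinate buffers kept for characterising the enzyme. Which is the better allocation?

The first design buys precision at a single, ideal operating point. Where a system is coping well, a factor that matters under difficulty may contribute nothing measurable. HTG at its optimum is the counterpart of the nourished yeast or larva, and twelve pairs could give a persuasive but misleading negative. The relevant hardship here is a less favourable pH, which could not have been deduced from examples about food.

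Choose the second design, with the buffers at pH 4.5, 5.5, 6.0 and 6.8. EXLX1 stimulates HTG most at 4.5, moderately at the upper two values and insignificantly at the optimum, although the evidence is slender and the reason unsettled. Verify pH in mock mixtures, since protein storage buffers shift it. Use 0.4 µg expansin per 20 mg of paper, and report both the ratio and the difference of linear, blank-corrected rates at every pH.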